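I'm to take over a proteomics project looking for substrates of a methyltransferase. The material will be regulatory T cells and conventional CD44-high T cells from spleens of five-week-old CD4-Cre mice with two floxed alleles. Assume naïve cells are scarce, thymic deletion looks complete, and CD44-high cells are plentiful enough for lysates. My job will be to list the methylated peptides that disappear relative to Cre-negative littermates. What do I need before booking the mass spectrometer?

These lysates will come from whichever cells manage to persist in the mouse. If gene loss handicaps T cells, the few that escape Cre can come to dominate the CD44-high pool, including its regulatory cells. Being five weeks old is no protection, and the thymus can't vouch for the spleen. An unchanged peptide might just mean that my sample still contains the enzyme.

So I need DNA before protein. At five weeks I'll sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, keeping regulatory cells separate, and run PCR for floxed and deleted alleles.

If both appear, I'll first try qPCR, calculating r = 2^(−ΔΔCt) for the floxed exon against an unaffected locus and Cre-negative floxed cells. That puts cells with an intact copy between r and min(2r, 1) of the sample, which I'll deduct when counting available mutants.

Where escapees have taken over, I'll record that mutants fail to persist or compete. I'll book instrument time for the fractions that are fully deleted.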